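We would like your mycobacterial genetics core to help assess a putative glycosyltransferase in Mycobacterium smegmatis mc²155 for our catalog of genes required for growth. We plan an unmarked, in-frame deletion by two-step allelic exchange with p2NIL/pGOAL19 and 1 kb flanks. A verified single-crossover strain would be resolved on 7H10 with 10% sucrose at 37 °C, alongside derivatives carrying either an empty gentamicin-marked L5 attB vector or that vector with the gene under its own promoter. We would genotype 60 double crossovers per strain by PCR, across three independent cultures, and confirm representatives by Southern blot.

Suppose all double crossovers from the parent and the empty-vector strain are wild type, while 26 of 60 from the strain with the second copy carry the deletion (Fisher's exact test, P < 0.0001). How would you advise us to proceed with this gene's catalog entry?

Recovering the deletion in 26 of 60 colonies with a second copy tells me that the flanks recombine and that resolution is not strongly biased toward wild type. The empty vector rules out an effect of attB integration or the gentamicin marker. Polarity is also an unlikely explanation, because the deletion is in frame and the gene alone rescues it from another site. But does failing to recover a mutant mean that it cannot grow? To appear among your colonies, a deletion has to arise, keep pace with its wild type siblings and survive sucrose counterselection. A second copy could help along the way without being needed for ordinary growth. Your P value establishes that recovery differs but leaves the cause unknown, so there is a real risk of cataloging a dispensable gene as essential.

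I would record only that the deletion was recovered with a second copy present, and then try to remove that copy. Transform a confirmed deletion strain with an empty L5 vector carrying a different marker, alongside the same vector carrying the gene. Select for the incoming marker on plain 7H10 at 37 °C, allow time for slow colonies, and verify that candidate nulls retain no intact copy. If the empty vector readily replaces the resident one, list the gene as dispensable under those conditions. If only the vector carrying the gene does, list it as required.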